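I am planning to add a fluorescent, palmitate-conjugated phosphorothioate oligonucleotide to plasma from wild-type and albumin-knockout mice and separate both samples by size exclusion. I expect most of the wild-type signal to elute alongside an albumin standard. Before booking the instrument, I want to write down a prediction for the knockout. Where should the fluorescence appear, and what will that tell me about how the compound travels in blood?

Most people would start by reasoning that albumin carries fatty acids, so removing it should send the conjugate to lipoproteins. I shouldn't make that my prediction. A conjugate of this kind can remain mainly at 60–80 kDa in knockout mouse plasma, so I need to be ready for the peak to stay put.

Other proteins can look like albumin on the column. One candidate is histidine-rich glycoprotein (HRG), which is scarcer but binds tightly. The human protein has low-nanomolar affinity with or without palmitate. An abundant, weaker binder such as transferrin could be responsible instead.

To refine my prediction, I will measure Kd for albumin, lipoproteins, HRG and transferrin, with and without the lipid on the oligonucleotide. I will use fluorescence polarization with 2 nM probe in 1× DPBS, after at least 30 minutes at 25°C. Each carrier's score is its binding-site concentration divided by Kd. Then I will drop albumin and recalculate, allowing for knockout plasma having about twice as much of nearly every other protein. That gives me a rough shortlist at trace concentrations.

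The whole-plasma comparison matters most. I will confirm that the knockout sample contains no albumin and run it beside wild-type plasma, with free probe and unconjugated oligonucleotide as controls. If a 60–80 kDa peak persists, distinct from free probe, other carriers can produce it, although albumin may still carry the conjugate in normal mice. If the signal moves to lipoproteins or free probe, and adding albumin back reverses the move, that points to albumin as the main carrier.

Should the lipoprotein region look empty, I will run the conjugate with isolated lipoproteins, with and without the other proteins. Losing that signal in both runs suggests dissociation on the column. Losing it only with the proteins suggests competition.

My written prediction will allow for a persisting "60–80 kDa complex", and I will name its protein only after selective depletion and add-back.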